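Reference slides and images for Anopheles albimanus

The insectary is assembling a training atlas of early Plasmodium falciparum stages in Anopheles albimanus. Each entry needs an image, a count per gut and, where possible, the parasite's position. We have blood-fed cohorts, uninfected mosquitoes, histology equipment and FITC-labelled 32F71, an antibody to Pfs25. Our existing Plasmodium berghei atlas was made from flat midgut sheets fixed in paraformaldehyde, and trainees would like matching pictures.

1. Test the preparation before collecting images. Divide known positive bloodmeal ookinetes between unfixed staining and the proposed fixative, and run uninfected material alongside. Paraformaldehyde seems to abolish ookinete recognition by 32F71, so copying the older atlas could make well-infected guts appear parasite-free. Only positive material reveals this, since negative controls are supposed to be blank. The mechanism is unconfirmed, and neither brief prefixation nor fixed oocysts should be presumed to work.

2. Make the bloodmeal entries from smears. Dry gut homogenate in air on coated slides, immerse in ice-cold acetone for two minutes, then stain. Acetone retains binding here, although homogenising removes all location information.

3. Make the invasion entries from sections, which need no antibody. Take blood-filled guts at about 28–32 hours, checking that timing in this species. Cut an unbroken, oriented 2 µm series, allowing some 300–400 sections per gut. Stain with Giemsa and view at 400–1000×. Trace parasites through neighbouring sections so that each counts once.

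4. Label each parasite as not yet in the epithelium, inside it or already an oocyst. Many at the gut wall may not have entered, so pooling them overstates invasion.

5. Make the early oocyst entries from whole, unfixed guts at 56–62 hours. Use FITC-32F71 in PBS without detergent, because the antigen is exposed. Titrate it, beginning with 30 minutes at room temperature, a time taken from homogenate staining. Wash, record the mounting orientation and photograph promptly under containment. Look basally for round bodies with green rims.

6. Offer matching sheets only after validating an alternative. Another Pfs25 antibody, acetone or labelling before fixation might work, but none is established for sheets.

7. Hold back mosquitoes for routine day 10 counts. Abundant oocysts after empty early slides expose a detection failure. Lower late counts may instead reflect oocyst death.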